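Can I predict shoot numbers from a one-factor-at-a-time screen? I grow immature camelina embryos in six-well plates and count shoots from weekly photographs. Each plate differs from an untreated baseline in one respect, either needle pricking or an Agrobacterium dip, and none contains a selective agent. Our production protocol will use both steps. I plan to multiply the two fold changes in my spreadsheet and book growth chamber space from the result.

Your spreadsheet could predict less than half the shoots you will have to house. Inoculating intact camelina embryos may leave regeneration unchanged, so you would enter a factor of one. After pricking, however, inoculation can more than double it. None of your plates can reveal that, and the pricked plates are not an upper limit.

Rerun the screen with a fourth treatment in which embryos are pricked and immediately inoculated. Use at least three independent plates of 20 embryos per treatment. After co-cultivation, give them all 150 mg/L Timentin and no hygromycin, and score adventitious shoots per starting embryo at ten weeks.

Calculate (combined − pricked) − (dipped − untreated), with plates as replicates. A clearly positive value means that inoculation contributes more after wounding. Book space from embryo number times the combined yield, and estimate any run under selection separately.

Support for this stimulation is still preliminary, so check it in your line. Pricked embryos dipped in bacteria-free medium will help show whether the bacteria or the dipping procedure is responsible.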